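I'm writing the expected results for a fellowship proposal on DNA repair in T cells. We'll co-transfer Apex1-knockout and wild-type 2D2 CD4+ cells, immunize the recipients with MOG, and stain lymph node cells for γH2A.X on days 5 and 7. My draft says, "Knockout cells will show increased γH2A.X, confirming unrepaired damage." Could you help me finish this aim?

That draft would make a dim knockout look like evidence against damage. Healthy proliferating CD4+ cells stain strongly, and lymph node knockouts show less γH2A.X even as abasic sites accumulate. Write instead:

"We expect more abasic sites but lower γH2A.X in knockouts. Because laboratories report differing γH2A.X results, we will verify the direction in live cells at both times, overall and matched for division and DNA content. On day 4, we will sort by genotype and division number and quantify abasic sites with an aldehyde-reactive probe."

Make that lesion count the aim's primary endpoint.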